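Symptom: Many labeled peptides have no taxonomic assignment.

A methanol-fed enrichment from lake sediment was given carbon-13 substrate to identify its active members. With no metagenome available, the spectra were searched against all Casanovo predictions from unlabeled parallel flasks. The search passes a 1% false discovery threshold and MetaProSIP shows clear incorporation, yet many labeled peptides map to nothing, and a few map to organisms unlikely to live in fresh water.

**Cause:** A wrong sequence predicted from your own data can fit a spectrum better than the right sequence of equal mass. Unfiltered predictions may be wrong about ten times as often as right, and decoys offer little protection against the near misses. These take the match, and the label goes with them.

**Fix:** Deleting unassigned hits leaves the real peptides unidentified, so go back to the database. Rebuild it from pooled predictions scoring over 0.99, repeat the search without cleavage at 1% false discovery, and requantify. The smaller database can return more correct labeled peptides because their competitors are gone.

**Confirm:** Look for spectra that have moved from unmatched sequences to proteins of credible lake organisms. Direct evidence for this competition is limited, so this inspection matters. Try several thresholds, each with its own full search, and retain the one with the most credible labeled peptides present in at least two samples.

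**If it persists:** Run similarity searches on the remaining unassigned or surprising peptides. They may come from relatives of sequenced organisms.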